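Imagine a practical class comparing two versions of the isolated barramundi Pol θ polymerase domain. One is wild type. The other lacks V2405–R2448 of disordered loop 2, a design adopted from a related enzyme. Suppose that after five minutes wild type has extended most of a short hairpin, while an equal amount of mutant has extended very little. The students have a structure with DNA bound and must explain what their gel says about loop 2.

Does the gel show that the loop body is needed? No. Locating the endpoints on the structure reveals that the cut also takes R2448, an arginine at the primer-contacting hinge.

Would another substrate or a binding test settle it? No. Both parts remain missing on every substrate, and the impaired protein can bind normally.

Which comparison decides it? Titrate both proteins alongside an interior deletion, ΔP2402–P2441, and a construct regaining only the arginine, ΔV2405–M2447. Those two work about as well as wild type, so conclude that this reaction needs the boundary residue and can do without the body.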